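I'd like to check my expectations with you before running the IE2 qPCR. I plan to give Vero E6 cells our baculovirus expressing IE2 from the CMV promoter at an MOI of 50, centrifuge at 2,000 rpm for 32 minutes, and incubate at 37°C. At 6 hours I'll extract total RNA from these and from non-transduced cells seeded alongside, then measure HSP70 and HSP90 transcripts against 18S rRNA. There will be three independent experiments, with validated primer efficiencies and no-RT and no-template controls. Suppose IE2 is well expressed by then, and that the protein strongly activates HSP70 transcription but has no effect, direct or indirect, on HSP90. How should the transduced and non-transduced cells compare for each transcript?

From the cell's position, the experiment begins with a medium change, the arrival of many virions and about half an hour at several hundred times gravity, depending on the rotor. It probably cools towards room temperature, and its medium may become slightly alkaline. Back at 37°C, it takes up virus, delivers the genomes to its nucleus and begins making IE2. Over the remaining hours, IE2 drives HSP70 transcription, and because that transcript can accumulate within an hour or so, the response should be under way at harvest.

The non-transduced cell experiences neither the virus nor the foreign protein, so those stresses could in principle be mistaken for IE2 activity. To rival a strong activator, however, they would have to cause substantial protein misfolding and activate HSF1. Brief, mild cooling and an ordinary plate spin are weak stimuli for that, and any transient response has hours to fade. Baculovirus does not replicate in Vero cells, most of its own promoters are poorly active there, and an MOI of 50 is generally well tolerated. A few hours of CMV-driven expression is also unlikely to overwhelm the chaperones. Any background induction should be small beside the stipulated effect. At lysis the cell should still be intact and expressing IE2, with its large, stable pool of 18S rRNA essentially unchanged.

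Transduced cells should therefore show clearly more HSP70 mRNA, with a lower 18S-normalized Ct and a fold change well above one, although its size cannot be predicted from these facts. HSP90 mRNA should be about the same in both groups, with a ratio near one. A similarly spun control baculovirus expressing an irrelevant protein would formally attribute the rise to IE2, but its absence does not change the expected comparison.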